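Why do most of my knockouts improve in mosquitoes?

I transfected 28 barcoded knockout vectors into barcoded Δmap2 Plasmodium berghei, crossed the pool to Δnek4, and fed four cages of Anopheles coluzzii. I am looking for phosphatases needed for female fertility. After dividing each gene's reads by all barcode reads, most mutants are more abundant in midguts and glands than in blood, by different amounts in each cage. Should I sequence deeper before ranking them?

Best answer: Look at your map2 reads before buying more sequencing. For each sample, divide them by the sum of map2 and target reads. Provided each mutant has just those two barcodes, you should get 50% at every stage.

I would expect your blood samples to cluster there, with midguts and glands lower and widely spread. Being male-sterile and healthy in blood does not make Δmap2 harmless after fertilization, and it may impair sporozoite development. When its reads shrink, everything else rises as a fraction of the total. Extra depth will not change that.

Recalculate frequencies among target reads only, then compare each cage with the blood it fed on. This removes the general inflation, although interactions between map2 and your phosphatases could remain. Check that known transmission-defective controls fall, and regard the ranking as tentative until you have clonal knockouts.

For the next pool, use Δhap2. The evidence favoring it is narrow, so first confirm in a small cross that its share stays near half through to glands, with scatter resembling blood.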